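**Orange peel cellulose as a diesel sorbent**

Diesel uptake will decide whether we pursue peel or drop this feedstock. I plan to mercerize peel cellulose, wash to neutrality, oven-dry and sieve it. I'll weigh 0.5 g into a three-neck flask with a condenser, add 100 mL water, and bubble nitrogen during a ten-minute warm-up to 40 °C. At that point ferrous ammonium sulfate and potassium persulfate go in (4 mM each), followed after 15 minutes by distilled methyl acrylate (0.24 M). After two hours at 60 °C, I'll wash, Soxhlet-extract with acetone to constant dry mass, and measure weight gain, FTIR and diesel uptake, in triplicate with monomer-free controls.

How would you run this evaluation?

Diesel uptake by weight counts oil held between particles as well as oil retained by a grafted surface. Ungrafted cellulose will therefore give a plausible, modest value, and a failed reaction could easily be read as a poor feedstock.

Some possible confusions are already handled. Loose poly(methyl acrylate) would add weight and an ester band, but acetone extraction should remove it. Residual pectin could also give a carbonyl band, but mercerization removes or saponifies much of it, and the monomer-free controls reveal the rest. But can the reagents reach the cellulose in the first place? Mercerization swells the fiber, whereas oven-drying collapses its pores and lets neighbouring chains hydrogen-bond tightly. Most potential grafting sites lie inside the particles, and water may reopen that structure only slowly. Your fiber gets ten minutes in water before the initiator goes in, and just twenty-five before the monomer.

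Sulfate radicals are too short-lived to wait for it to swell. If iron, persulfate and monomer are still largely outside the particles, they will mainly make free polymer, which the acetone then removes. You could be left with almost unmodified cellulose in all three replicates, and drop peel because of how it was dried. I cannot tell how large the loss would be, but avoiding it costs only a day.

I would stir each 0.5 g portion in its 100 mL of water for 24 hours at room temperature, controls included, then warm and react it in that same water. Run unsoaked portions alongside, and judge diesel uptake only on material with substantial weight gain and a clear ester band after extraction.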